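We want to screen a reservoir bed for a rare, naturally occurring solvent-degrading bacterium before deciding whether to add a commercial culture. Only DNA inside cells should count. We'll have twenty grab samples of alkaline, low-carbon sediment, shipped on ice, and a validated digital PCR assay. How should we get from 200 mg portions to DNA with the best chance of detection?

With a rare target it is tempting to lyse everything so that no cell is thrown away. But collecting a cell and recovering its DNA are separate matters. Surrounding particles may trap the DNA as it emerges, or keep the cell from breaking, and this can cancel more than the gain from attached cells.

Your sediment is the kind in which that can happen at normal kit loads, even though keeping solids can benefit soil extractions. A sparse population could drop below detection, and you would buy a culture you didn't need.

I would begin with cells freed from the sediment. Mix each portion gently with 800 µL of 0.12 M sodium phosphate at pH 8 and 50 mg of acid-washed polyvinylpolypyrrolidone. Settle the grains at 500×g for 10 minutes, and rewash twice with 400 µL of buffer. Centrifuge the combined washes at 10,000×g for 30 minutes, keeping all spins cold, and put only this pellet in the bead tube.

Experience varies between labs, so verify the choice before trusting a negative. Add distinguishable gram-positive cells, gram-negative cells and free DNA to replicates, about 10^7 copies each. The free DNA measures carryover, which could mimic a cell signal. Compare pellet, solids and both together under the same buffers, along with native 16S yields. If adding solids lowers recovery, screen the pellets and extract any solids separately.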